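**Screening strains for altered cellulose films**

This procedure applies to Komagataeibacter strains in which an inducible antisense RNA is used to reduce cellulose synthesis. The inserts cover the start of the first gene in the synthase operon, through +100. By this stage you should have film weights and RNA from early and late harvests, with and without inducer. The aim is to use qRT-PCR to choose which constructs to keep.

Most people first choose primers well downstream, to avoid detecting the construct. That can eliminate good candidates, because antisense may deplete its binding site while sparing the rest of the message.

1. **Rank constructs with a product spanning roughly +20 to +180.** With one primer inside the target and one outside, it requires unbroken RNA across the boundary. The construct lacks the outer site, which you should confirm by testing plasmid free of chromosomal DNA.
2. **Assay +250 to +370 and each later gene too.** Local loss is not seen by every lab, so check it here. Reduced expression of later genes could also affect the film.
3. **Treat with DNase and prime cDNA randomly.** All assays can then share one preparation.
4. **Compute 2^(−ΔΔCt) for each position and harvest.** ΔΔCt is the induced target-minus-reference Ct less the uninduced one. Averaging would obscure a local or temporary drop.
5. **Before rejecting a construct, verify antisense expression and measure the protein.** Translation can be blocked even when every RNA signal stays level.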